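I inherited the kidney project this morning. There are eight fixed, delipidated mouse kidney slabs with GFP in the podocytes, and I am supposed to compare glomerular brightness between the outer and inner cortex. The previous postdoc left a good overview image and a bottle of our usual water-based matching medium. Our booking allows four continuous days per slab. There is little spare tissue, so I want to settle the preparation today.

I should add 1% (w/w) EDTP to the medium, the mounting gel and the chamber bath. That means ordering Quadrol, since our EDTA is a different chemical.

My first instinct was just to lower the laser, but GFP fades at room temperature even between exposures. Whichever zone I scanned last could seem to express less. EDTP should give me more signal and slow that drift, though I still need gentle illumination.

I'll weigh 1 g into 99 g of medium and read the refractive index and pH. The slabs will sit in darkness at 25 °C, in fresh solution daily, until transparent. Then I'll set them at 4 °C in 2% agarose made with it. I need enough for the bath, or I'll be rinsing the protection away.

I can't assume this works in kidney, and the multiday evidence is thin. Offcuts go first, as treated, untreated and pH-matched pieces. After equilibration, I'll track dimensions and final-over-initial intensity with background removed, including spots imaged only twice. Each real run will end back at tile one.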